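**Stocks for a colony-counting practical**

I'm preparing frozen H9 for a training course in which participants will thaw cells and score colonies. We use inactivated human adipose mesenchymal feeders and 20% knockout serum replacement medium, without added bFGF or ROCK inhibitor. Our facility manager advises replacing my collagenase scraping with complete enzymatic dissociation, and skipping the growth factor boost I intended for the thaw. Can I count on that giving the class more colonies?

Yes. For H9 with those feeders and that medium, the gain is established, provided the enzyme you use is Accutase. Staying with scraped collagenase clumps will leave your class fewer colonies, and giving the thawed single cells bFGF will lower their yield, increasingly so up to 4 ng/ml.

Numbers don't guarantee normal cells, so verify karyotype and pluripotency markers on both sides of the freeze. Make a single-cell suspension following the Accutase instructions, put one well in each vial, and have participants recover the cells on your mesenchymal feeders for 12 days without bFGF.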